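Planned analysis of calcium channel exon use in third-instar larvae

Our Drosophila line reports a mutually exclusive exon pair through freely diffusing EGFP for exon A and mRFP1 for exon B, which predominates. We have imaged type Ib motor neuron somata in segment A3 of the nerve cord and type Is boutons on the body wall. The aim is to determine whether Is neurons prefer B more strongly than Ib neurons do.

We will first image both types in both compartments and compare like with like, because terminals can exaggerate the dominant exon's lead. We will also image a color-swapped line. Per compartment, the B:A reporter ratio is sqrt(R1 × R2), where R1 is red/green with B red and R2 is green/red with B green. For each animal, we will compute log2[(terminal B/A)/(somatic B/A)]. Matching signs between lines support an exon-linked shift, while opposite signs implicate color. Evidence is limited to one gene, so we will measure the shift and test it two-sided.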